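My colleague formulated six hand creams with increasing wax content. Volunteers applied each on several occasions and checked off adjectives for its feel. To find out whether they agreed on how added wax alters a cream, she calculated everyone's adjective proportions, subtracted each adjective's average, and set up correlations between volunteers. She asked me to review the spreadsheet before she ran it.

This spreadsheet could make volunteers who agree look unrelated. A shift toward "rich" in one person and toward "greasy" in another occupies separate columns, and subtracting averages cannot bring them together.

I recommended comparing the creams inside each volunteer's own table. For two creams, square the differences in adjective proportions, add them, and take the square root. Repeat for all 15 cream pairs, then average the Pearson correlations between volunteers' lists of distances. That tests whether they find the same creams relatively alike, whatever they call them. Her adjective correlations can accompany it as a measure of shared vocabulary.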